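Anything bulky that is attached to a protein can come between it and its normal partners, while the label itself works perfectly.

Plant microscopists meet this when they put halves of a fluorescent protein on two interacting proteins. With a very small membrane protein, one pairing can show mitochondria and plastids, and the reverse pairing only plastids, possibly because a targeting signal is blocked. An absence can therefore belong to the construct alone.

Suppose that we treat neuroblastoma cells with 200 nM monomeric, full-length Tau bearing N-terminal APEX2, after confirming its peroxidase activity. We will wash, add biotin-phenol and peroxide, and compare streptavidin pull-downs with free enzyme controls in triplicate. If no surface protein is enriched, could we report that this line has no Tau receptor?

That claim would also rest on an absence seen with one configuration, in which the label might be the obstacle. Peroxidase activity, like fluorescence, vouches only for the tag, and the receptor could be missed just as the mitochondria are.

Indeed, this fusion fails to bind these cells detectably, although its heparin-binding repeats are complete. The enzyme probably masks a binding region near Tau's N-terminus. Before interpreting any search:

1. Prepare Tau with C-terminal APEX2.
2. Apply both orientations and free enzyme at matched concentrations bracketing 200 nM, serum-free, for 30 minutes at 4 °C.
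3. Wash cold and immunoblot beside the inputs.
4. Search with the fusion whose signal over free enzyme rises with dose. If neither qualifies, test untagged Tau.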